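Sample processing can remove a fragile component and make it seem naturally absent. That connects today's reading. The gene regulator YAP1 washes off chromatin during cell fractionation and so looks mostly soluble. Histones, the usual controls, hold tight and give no hint of the loss.

Similarly, electron microscopy can miss sites where antibodies bind an influenza vaccine protein. Antibodies that prefer an older strain may grip it weakly, and their fragments possibly let go during purification, before anyone takes a picture.

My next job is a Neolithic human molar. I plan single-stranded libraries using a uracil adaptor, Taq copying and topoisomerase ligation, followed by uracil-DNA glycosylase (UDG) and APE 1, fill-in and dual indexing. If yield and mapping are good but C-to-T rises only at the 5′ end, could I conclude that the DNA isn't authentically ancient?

My digestion corresponds to those washes, though it cuts where they detach. Meant for dimers, it also reaches the molar's deaminated cytosines, my YAP1. Yield and mapping are my histones. I could reject a genuine sample.

In this protocol, UDG is known to erase the 3′ rise despite prior copying, and nobody knows why the 5′ rise survives. So that result would call for a new library from the same extract. Better to start with an HPLC-purified, 5′-phosphorylated adaptor carrying an abasic dSpacer in place of uracil, omit both enzymes, and plot each end separately. Dimer suppression is weaker at very low input, so I'll include a blank and serial dilutions.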